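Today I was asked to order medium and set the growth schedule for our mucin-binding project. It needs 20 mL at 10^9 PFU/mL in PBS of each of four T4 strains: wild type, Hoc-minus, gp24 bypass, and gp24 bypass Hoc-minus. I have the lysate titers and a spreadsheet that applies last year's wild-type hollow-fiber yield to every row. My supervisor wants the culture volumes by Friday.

The fourth strain is missing gp24 and Hoc together, yet its row borrows the wild-type yield. I would ordinarily ignore Hoc when thinking about stability, since it contributes little to heat or pH resistance. In a bypass head, though, its absence is associated with loss of infectivity during hollow-fiber processing. The spreadsheet could leave us short, so I must settle the preparation before ordering.

I need 2 × 10^10 PFU per strain. The lysate volume is that number divided by the product of lysate titer and recovery, and recovery has to belong to that strain and process.

For the double mutant, I will plan on size exclusion. I will run a little lysate through Sepharose 4B in PBS by gravity and collect the void peak. Its titer times its volume, divided by the same product for the load, gives my recovery. The diluted pool must also reach 10^9 PFU/mL. Extra column runs will supply volume, but a weak pool calls for richer lysate. I would trust precipitation or gentle centrifugal concentration only after checking an aliquot.

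Any mutant headed for the cartridge gets a pilot beside wild type, with most of its stock held back. I will reproduce the full run's pressure, flow and pump passes, leaving an unpumped sample in PBS for the same period. That day I will titer replicates of input, exchanged material and concentrate and calculate each recovery. I will also plate the permeate for leaks, a rinse for holdup, and the unpumped sample for buffer or temperature effects. A leftover deficit unique to the mutant would suggest mechanical damage.

I cannot simply insert a correction factor, because the evidence is too thin to provide one. Friday's volumes will be provisional until repeat pilots support them. Finished stocks will stay cool and neutral, and I will retiter them before the binding assays.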